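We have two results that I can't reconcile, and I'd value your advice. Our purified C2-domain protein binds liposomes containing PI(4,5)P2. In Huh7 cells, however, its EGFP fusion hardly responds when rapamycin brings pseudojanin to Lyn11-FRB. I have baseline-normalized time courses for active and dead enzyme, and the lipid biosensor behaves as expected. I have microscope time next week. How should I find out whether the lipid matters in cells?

Spend the first session finding out how much protein is on the membrane with and without Lyn11-FRB. Expressing that anchor can lower localization on its own, potentially leaving a small, stubborn remainder. Active and dead samples would suffer equally, and both would still start at 100% after normalization. Your biosensor confirms depletion but cannot vouch for your protein's baseline.

For that session, set up four transfections: the fusion alone, the fusion with anchor, the fusion with anchor and pseudojanin, and plain EGFP. Use equal total DNA, comparable expression and the same interval before imaging. Withhold rapamycin, and keep biosensors in separate chambers because they may displace the fusion.

Convert mean membrane intensity M and mean cytosolic intensity C into L = 100 × M/(M + C). Put the unscaled values side by side, and check any clusters the protein normally makes. Plain EGFP represents no binding, so the lowest your normalized trace can go is 100 × L(EGFP)/L(baseline). A baseline only a quarter above EGFP would leave 80% after everything had detached.

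If localization is strong and indifferent to the anchor, trust your time courses as a readout of retention over minutes. If the anchor weakens it, test a smaller amount or an alternative tether. Adopt either only after seeing the baseline recover and the biosensor still respond to rapamycin.

Use the second session for depletion that needs no anchor. Roughly 14 hours beforehand, transfect the fusion with constitutively active 5-phosphatase IV, with its inactive version, or alone. Check in companion chambers that active enzyme removes the PI(4,5)P2 biosensor while sparing a phosphatidylserine biosensor. If L falls only with active enzyme, you have support for dependence in cells, although recruitment, assembly and indirect effects all remain possible explanations.

Also repeat the liposome assay with and without phosphatidylserine, which can strengthen binding to PI(4,5)P2 vesicles.

Evidence for anchor interference is still narrow, and it may not explain your discrepancy. Membrane insertion or oligomerization could also retain a protein after the lipid is gone.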